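A monocytic suppressor cell from a mouse tumour often carries under 100 picoamperes of proton current. Even slight electrical leak distorts so small a signal, and acceptance standards developed for robust cells would probably exclude many sound recordings.

In metabolite mass spectrometry, a default intensity cutoff can similarly retain a compound's main ion while dropping the faint relatives that establish its mass. Each rule mistakes the usual appearance of a signal for its definition.

Now take an auditory example.

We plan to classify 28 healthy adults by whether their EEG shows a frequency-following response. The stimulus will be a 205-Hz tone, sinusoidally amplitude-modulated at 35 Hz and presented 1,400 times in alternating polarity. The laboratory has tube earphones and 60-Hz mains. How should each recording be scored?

We too must draw a boundary, and drawing it around the majority will leave real exceptions outside. A peak at the 205-Hz carrier is our large current or main ion. Requiring it risks undercounting, because a few healthy people respond detectably only at a sideband, possibly through differences in encoding.

The remedy here is to add a target, with a stricter threshold for each. Of the sidebands, 170 and 240 Hz, drop the second as a mains harmonic. Subtract the polarity averages and transform an unpadded 200-ms window. Compare power at 170 and 205 Hz with the mean of 20 adjacent noise bins apiece. Either ratio exceeding 4.05 counts as a response, and both must be examined before reporting none detected.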